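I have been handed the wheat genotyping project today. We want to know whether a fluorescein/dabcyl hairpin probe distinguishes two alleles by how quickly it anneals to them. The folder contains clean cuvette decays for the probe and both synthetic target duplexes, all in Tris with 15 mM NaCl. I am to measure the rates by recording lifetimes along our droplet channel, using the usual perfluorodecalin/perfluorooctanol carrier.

The inherited buffer is the first thing I need to change. At low salt, these droplets can alter a hairpin's decay however well it behaves in a cuvette. I could then mistake that change for target binding. Higher salt should remove it, so I will start with 1 µM probe in 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. All aqueous feeds get that buffer.

Next I need fresh references for the probe and each duplex, in both formats. If we add a helper peptide, I will predilute it and the DNA, repeat the references with it, and verify binding at this salt level.

I will look for amplitude fractions within about 0.03, hairpin lifetimes within 10–20%, duplex lifetimes within about 3%, and a joint reduced chi-squared under 1.1. The salt value has not been established for our probe, and I cannot predict which way a distortion would go. Any mismatch means titrating upward in both formats, then trying a better-passivating surfactant and rechecking if necessary. Equilibrated samples must also look identical near the inlet, midway and near the outlet.

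Only then will I mix probe with each allele. Distance over measured droplet speed gives reaction time. I will obtain the product fraction α from F = (1−α)F_start + αF_product, convolved with the instrument response, using fixed references whose amplitudes each sum to one. I am assuming that probe conformers exchange much faster than they anneal.

Should structured residuals come and go, I will use F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with intermediate fraction β and one τ across the time course. Seeing a 50 ps component needs roughly 10 ps resolution. Finally, longer stopped-flow traces will help me check that the apparent product is not a bright intermediate.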